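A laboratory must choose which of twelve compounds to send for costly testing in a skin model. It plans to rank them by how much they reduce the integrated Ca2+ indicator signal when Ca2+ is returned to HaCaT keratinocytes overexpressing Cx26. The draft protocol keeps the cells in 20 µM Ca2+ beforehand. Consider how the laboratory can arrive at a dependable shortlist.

**1. Will the draft protocol separate strong inhibitors from weak ones?**

It will do so poorly. These cells can respond with a quick spike and a later, prolonged wave, and the integral relies heavily on the wave. Holding them at 20 µM removes it. Although low Ca2+ favors opening, treated and untreated scores crowd together, and noise has more influence on the ranking.

**2. Would seeing the wave vanish at 20 µM show that intracellular stores had emptied?**

No, it would reveal the loss without explaining it. Store depletion is one untested proposal, and reduced entry into depolarized cells is another. The wave is retained at 60 µM whichever is right.

**3. How should the shortlist be produced?**

Equilibrate cultures for 15 minutes in 60 µM Ca2+ at room temperature. After a baseline, raise Ca2+ to 2 mM and record for ten minutes. Include vehicle and a validated blocker. Using mean areas, score each compound as (vehicle − compound)/(vehicle − blocker), and advance those with consistently high scores across replicates.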